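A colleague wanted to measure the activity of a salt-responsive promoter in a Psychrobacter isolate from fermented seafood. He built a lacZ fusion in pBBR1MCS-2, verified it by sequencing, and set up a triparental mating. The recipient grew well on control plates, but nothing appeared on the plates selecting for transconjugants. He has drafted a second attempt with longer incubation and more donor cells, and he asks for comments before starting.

The revised plan assumes that too little DNA arrived. Empty plates are equally consistent with DNA arriving and never being copied. Although pBBR1MCS-2 serves many Proteobacteria, it can fail to replicate in Psychrobacter, and neither extra donors nor extra time would overcome that. Sequencing established only that the construct was assembled correctly. I recommend putting the fusion aside until a backbone has been validated.

First, and most importantly, he should obtain a shuttle whose replicon comes from a Psychrobacter plasmid. It also needs an E. coli origin, an appropriate resistance marker and an origin of transfer. The vector pPS-BR suits triparental mating. Failing that, he can add a native replication gene, including its promoter and origin, to his mobilizable backbone without interrupting its functions. He should avoid modules closely related to the isolate's own plasmids because they may be incompatible. Switching to ColE1 would not be a reliable fix.

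Second, he should transfer the empty shuttle and empty pBBR1MCS-2 into the seafood isolate under identical conditions and calculate transconjugants per recipient. Success with only the shuttle implicates replication. Success with both directs attention to his insert or the original mating. If both fail, he should mate the same donors with a known permissive host to verify transfer, then look at selection, restriction and alternative replicons.

Third, he should purify transconjugants away from the donor and recover intact plasmid. He should then grow them without antibiotic for as long as the salt experiment lasts, plate them nonselectively, and determine what fraction of colonies is still resistant. Plasmid loss could otherwise resemble weak promoter activity.

Finally, he should move the fusion into the validated vector.

This diagnosis is provisional. Reports on plain pBBR1 vary by laboratory for unknown reasons, and it is usable in at least one Psychrobacter strain. His own side-by-side mating should decide the matter for this isolate.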